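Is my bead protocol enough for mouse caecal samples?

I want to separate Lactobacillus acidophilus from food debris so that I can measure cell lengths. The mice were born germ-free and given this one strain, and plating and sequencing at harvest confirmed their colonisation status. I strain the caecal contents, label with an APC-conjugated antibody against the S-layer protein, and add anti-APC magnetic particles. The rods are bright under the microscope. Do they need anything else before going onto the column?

Best answer: No, you can wash them and load the column as usual.

An extra step is useful when you want one species out of a mixed community. Other bacteria can stick to the target and follow it into the eluate, however specific the antibody is, and rinsing the column does not dislodge them. In that case, digesting with 0.25% trypsin-EDTA for 15 minutes at 37 °C, between bead binding and loading, can free the neighbours while leaving the target fluorescent and magnetic.

Your mice, however, were germ-free and carry a single strain. There is no second species to come along. Digestion would therefore add nothing to species purity, and it would expose the cells to a protease and a warm incubation just before you measure them.

Condition the column, place it in the magnet, and apply your washed sample. Save the flow-through in case capture is poor. Rinse three times with separation buffer, take the column out of the magnet, and elute in 500 µL. Then check that the debris is low enough for imaging and measure your rods.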